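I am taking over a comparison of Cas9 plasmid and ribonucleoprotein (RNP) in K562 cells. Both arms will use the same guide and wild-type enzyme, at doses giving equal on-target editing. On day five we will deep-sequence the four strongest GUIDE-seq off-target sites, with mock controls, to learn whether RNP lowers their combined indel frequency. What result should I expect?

One might fear that RNP will look cleaner merely by editing poorly, but the doses are matched for on-target activity. The design does recall a risky inference, in which a list made under harsh conditions is trusted to cover all milder ones. That can fail when cell-line hits are used to clear a guide in primary cells, where unlisted sites may be edited.

But that failure involves extrapolating to other cells and unmeasured loci. We are changing delivery within one line, and asking about four sites that we read directly in both arms. This is where the familiar rule applies: RNP is cleared quickly, while a plasmid keeps supplying enzyme, giving imperfect matches longer to be cut.

I expect fewer indels with RNP, by an amount that I can't foretell, and will run the four amplicons as planned.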